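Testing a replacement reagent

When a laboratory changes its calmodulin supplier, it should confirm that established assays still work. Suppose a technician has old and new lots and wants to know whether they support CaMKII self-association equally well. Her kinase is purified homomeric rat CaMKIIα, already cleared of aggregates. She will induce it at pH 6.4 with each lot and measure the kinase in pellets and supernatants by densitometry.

The usual first choice is a 16,000 × g spin, and here it is correct. That force becomes inadequate with CaMKIIβ, whose clusters sediment poorly, probably because they are smaller or less dense, and call for 100,000 × g. This preparation contains only α. Its clusters pellet readily in a microcentrifuge while free holoenzymes remain dissolved.

For each lot, the technician combines 1 µM calmodulin with 0.5 µM kinase, 2 mM CaCl2, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4. She allows 5 min at room temperature. Her baseline tubes contain EGTA at pH 7.4 and lack calcium, calmodulin and ADP. Equal volumes then go into the microcentrifuge for 30 min at 16,000 × g and 4 °C.

She expresses each pellet as a share of pellet plus supernatant and records the induced share, the baseline share and their ratio. If both lots give a clear increase and agree within the assay's normal replicate variation, she can adopt the new calmodulin.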